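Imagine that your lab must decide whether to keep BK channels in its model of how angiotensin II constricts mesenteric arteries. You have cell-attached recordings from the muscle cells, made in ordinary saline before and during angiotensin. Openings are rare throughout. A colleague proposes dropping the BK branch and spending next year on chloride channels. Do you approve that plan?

Not yet, because you could get those recordings even with powerful BK inhibition. Angiotensin raises calcium, and calcium opens these channels. It may be pressing the accelerator and the brake together. Besides, how would you see a nearly silent channel get quieter?

So push calcium up yourself, beforehand. Put 1 µM ionomycin into saline with 1.8 mM calcium and let activity level off. Now add angiotensin, keeping the ionomycin there. You have openings to lose, and the hormone should be unable to lift calcium further, which you confirm by imaging. Divide the final activity, NPo, by its plateau value and subtract from one. That is your fractional inhibition. Give other cells vehicle to measure rundown.

Why not just remove calcium? Because the brake may need it. Cytosolic phospholipase A2, a likely link, depends on calcium, although that warning rests on inference.

If activity falls beyond rundown, keep the BK branch. Just don't assign it the strength you measured at high calcium. Normally, it may only stop the channels from activating.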